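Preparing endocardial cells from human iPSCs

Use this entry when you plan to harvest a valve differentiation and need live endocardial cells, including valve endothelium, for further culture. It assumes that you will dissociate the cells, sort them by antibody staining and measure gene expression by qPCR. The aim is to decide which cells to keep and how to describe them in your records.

Recording all CD31+ CD144+ cells as endocardium overstates their identity. On day 6 of the Cai protocol, that pool includes a fraction bearing the vascular marker CLDN5. Start with the pilot below, since transfer to other lines, protocols and days is unproven.

1. Stain with CD144-FITC (1:25), LEPR-PE (1:25) and CLDN5-APC (1:100). LEPR RNA covers fetal endocardium including valves, where NPR3 RNA is undetected.
2. Include unfixed vascular cells known to express CLDN5, because a failed stain makes everything look negative.
3. Gate live CD144+ cells and use fluorescence-minus-one controls for LEPR and CLDN5, so that background sets the boundaries.
4. Collect LEPR+ CLDN5− cells as your candidates. Retain CLDN5+ cells and some total pool, because enrichment needs a reference.
5. Measure endocardial ADGRG6, ART4 and TMEM108 and vascular PDGFB, A2M and PREX2, because the sorting markers cannot independently confirm identity.
6. Measure valve genes, because the gate doesn't guarantee valve cells.
7. Record "endocardial-enriched" when the candidates show more endocardial and less vascular expression than both references.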